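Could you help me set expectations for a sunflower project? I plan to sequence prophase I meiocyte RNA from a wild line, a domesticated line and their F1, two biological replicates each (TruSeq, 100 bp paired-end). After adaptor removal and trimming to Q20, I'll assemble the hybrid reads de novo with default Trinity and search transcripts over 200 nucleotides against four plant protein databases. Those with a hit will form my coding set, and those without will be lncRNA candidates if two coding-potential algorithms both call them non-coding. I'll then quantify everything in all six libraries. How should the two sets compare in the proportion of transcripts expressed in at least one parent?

Let's start with where the transcripts come from. Every sequence in our reference is built from F1 reads, and every F1 allele came from one of the parents. Unless hybridity switches on many otherwise silent loci, a real transcript should usually turn up in at least one parent, whether or not it encodes a protein.

We might worry that the no-hit bin collects sequences Trinity has invented, since these would also pass as non-coding. To open a wide gap between our sets, they would have to make up a large share of the candidates and attract no parental reads. But Trinity builds contigs from overlapping k-mers in observed reads. Its usual errors are fragments, redundant isoforms and false joins between real sequences, and those pieces still recruit parental reads. Such errors can inflate our count of distinct lncRNAs, but should barely affect this proportion. By the same token, parental detection won't prove that a contig's full structure is right.

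Next we have abundance. Non-coding candidates tend to be shorter, more weakly expressed and more genotype-specific, so more will slip below detection. Still, each was abundant enough to assemble from two hybrid libraries, and we get four parental libraries in which to find it. If expression is roughly additive, one parent should express it at least as strongly as the F1. At comparable depth, we should therefore lose only a small tail, although a strict abundance cutoff would enlarge it.

So we should expect the great majority of both sets to be expressed in at least one parent, with the lncRNA candidates similar or slightly lower. As a rough estimate using read-level detection, we'd see nearly all coding transcripts and around nine-tenths or more of the candidates. Any stronger contrast is likelier to appear in which parent expresses them, and at what level.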